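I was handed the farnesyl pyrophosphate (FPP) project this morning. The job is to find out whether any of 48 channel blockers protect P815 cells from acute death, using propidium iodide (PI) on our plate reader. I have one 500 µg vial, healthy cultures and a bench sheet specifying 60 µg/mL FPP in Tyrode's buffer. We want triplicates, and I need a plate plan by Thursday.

At 100 µL per well, my 144 test wells would take 864 µg before controls, so I need a lower dose. Tyrode's supplies the calcium that killing requires, but FPP can precipitate in it. A calcium-free stock would not help once it entered the well. I should let the cells meet FPP first and supply calcium last, which should bring the threshold from around 30–60 µg/mL to around 9–12.

1. I will wash the cells twice in calcium-free PBS and resuspend them in 0.9% NaCl with 2.5 µg/mL PI.
2. I will plate 100,000 cells in 80 µL, allow 20–30 minutes with the blockers, and record a baseline at 531 nm excitation and 632 nm emission.
3. I will mix in 20 µL of 5× FPP in saline and wait 10 minutes. Fluorescence should stay flat.
4. I will mix in 2 µL of 100 mM CaCl₂ to reach 2 mM, keeping every well's delay identical.
5. I will read immediately and about every 30 seconds for an hour, then divide each trace by its baseline.

My pilot will cover 6, 9, 12, 18 and 30 µg/mL, since the response is steep. I will screen at the lowest reproducible dose. If that is 18, the test wells will take about 260 µg.

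FPP alone and calcium alone should cause no uptake, and 100 µM triphenylphosphine oxide will be my protective control. I must keep potassium low, because high levels delay or block death, and check that hits are not merely chelating calcium.

Saline and Tyrode's differ in several ingredients, so addition order is only the likely reason for the saving. I will pilot both orders in saline and inspect for precipitate. Any later question about potency in tissue will need calcium present throughout.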